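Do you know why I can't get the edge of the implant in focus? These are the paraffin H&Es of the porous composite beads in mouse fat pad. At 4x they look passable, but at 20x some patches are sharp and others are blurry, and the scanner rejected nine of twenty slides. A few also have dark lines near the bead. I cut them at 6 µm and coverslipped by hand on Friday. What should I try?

Most likely the sections aren't lying flat around the beads. The bead and fat cut and spread differently, so the edge lifts or wrinkles, and the dark lines are probably folds. At 4x the depth of field hides this, but at 20x it can't.

To check, focus slowly through a blurry patch. If it sharpens at a different height from its neighbors, the section is uneven, and a fold will show doubled tissue. If it never sharpens, clean the coverslip and look for a mounting problem, such as excess medium, two coverslips stuck together or haze from residual water. Black outlines within pores suggest trapped air, while straight lines along the cutting direction suggest blade damage.

For uneven sections, recut at 3 to 4 µm from a block chilled on wet ice, cutting slowly with a fresh blade. Float at about 40 to 42 °C until the wrinkles relax, but collect before the fat spreads. Use charged slides, drain them upright so no water stays under the bead, dry overnight at 37 °C, then bake for 30 to 60 minutes at 60 °C. Wash gently during staining. If the bead or fat is soft or crumbly in the block, it needs longer wax infiltration, ideally under vacuum. Beads that are simply too hard may need resin embedding.

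For mounting problems, soak off the coverslip in xylene, pass through fresh absolute alcohol and xylene if it's hazy, and remount with minimal medium and a single coverslip of the thickness your scanner specifies. Let it set flat for a day or two. Try just one slide first, since loose beads can come away, and remounting won't remove folds.

Before recutting all nine, rescan a couple with manual focus points on the tissue beside the bead, avoiding pores and empty fat, where autofocus struggles. A z-stack of five to seven planes about 1.5 µm apart may rescue mild unevenness. Just leave folded areas out of your measurements.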